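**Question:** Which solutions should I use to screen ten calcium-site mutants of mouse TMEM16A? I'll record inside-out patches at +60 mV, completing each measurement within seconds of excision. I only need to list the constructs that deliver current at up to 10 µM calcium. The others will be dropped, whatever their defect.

**Best answer:** Rundown is the usual worry, but recording within seconds leaves it little time.

A subtler issue is that all your readings rely on one compromised step, so they could agree on a false absence. Similarly, two indicators of a phage genome's end can both miss terminal DNA when drawn from one sequencing library. In TMEM16A, mutants silent in both calcium and strontium may still open in millimolar cadmium, despite its weakness on wildtype.

You may well have such mutants, but they would mislead you only if you called them absent or dead. A channel that needs cadmium fails your criterion just as a missing one does.

Use ordinary EGTA-buffered solutions with zero, 1 and 10 µM free calcium. Record several patches per construct alongside wildtype, and keep the responders.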